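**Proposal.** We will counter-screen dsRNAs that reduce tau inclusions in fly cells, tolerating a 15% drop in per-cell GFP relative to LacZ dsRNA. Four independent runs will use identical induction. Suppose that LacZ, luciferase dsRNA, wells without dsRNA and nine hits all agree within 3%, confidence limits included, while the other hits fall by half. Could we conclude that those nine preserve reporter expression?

**Review.** Judging hits against a reference that is itself a treatment can conceal a loss common to both. A non-targeting dsRNA can lower a reporter, possibly by an off-target match, so that equally suppressive hits seem harmless.

That error requires the reference to sit below the neutral level. In the outcome you describe, LacZ agrees with both an unrelated dsRNA and cells given none, with uncertainty far inside your tolerance. There is no room for a hidden loss large enough to change these calls.

Yes, you could conclude that the nine preserve reporter expression within your limit. Use the LacZ ratios as they stand, and take those hits forward.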